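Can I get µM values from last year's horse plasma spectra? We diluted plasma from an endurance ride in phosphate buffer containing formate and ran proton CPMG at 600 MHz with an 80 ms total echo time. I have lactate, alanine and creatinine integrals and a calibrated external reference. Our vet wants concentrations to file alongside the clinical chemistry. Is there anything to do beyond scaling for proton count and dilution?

Best answer: Yes, because CPMG hides protein-bound metabolite signal, often leaving values up to 30% low. Binding in fast exchange also widens the remaining peak, which tells you how much is missing.

Run well-shimmed protein-free standards with matching buffer, temperature and apodization. For each horse, fit one resolved line per metabolite for its full width at half height in Hz. Subtract the standard's width, then subtract formate's sample-minus-standard width difference to remove shimming effects. Multiply your concentration by 1 + 0.567 × the remainder. That empirical slope applies to your settings, but check it on a few methanol-extracted aliquots.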